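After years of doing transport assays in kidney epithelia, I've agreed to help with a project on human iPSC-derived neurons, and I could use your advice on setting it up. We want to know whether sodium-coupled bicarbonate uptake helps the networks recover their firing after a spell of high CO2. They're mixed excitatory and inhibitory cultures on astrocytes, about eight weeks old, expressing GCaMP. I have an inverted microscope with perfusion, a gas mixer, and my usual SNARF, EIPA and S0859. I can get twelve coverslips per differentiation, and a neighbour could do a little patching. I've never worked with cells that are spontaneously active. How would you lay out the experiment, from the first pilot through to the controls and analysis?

I'd measure pH recovery and firing recovery on sister coverslips, since SNARF can contaminate the GCaMP signal. Plan on knockdown for the firing question, because S0859 can block GABA-A responses at 50 µM, and disinhibition could change recovery regardless of transport. Activity also drifts with temperature, flow and feeding, so spend the first differentiation on a pilot.

- Establish a stable baseline. Perfuse at 1 to 2 mL/min and 35 to 37°C with 26 mM bicarbonate, 3 to 4 mM potassium and osmolality matched to the medium. Settle for 20 minutes, then image at 10 to 20 Hz in dim light. Always record at the same interval after feeding.
- Find a reversible challenge. Try ten minutes each of 5% and 10% CO2, then 20 to 30 minutes of recovery, holding oxygen constant. Bath pH should fall to about 7.1. Use 15% if firing barely changes, and use gas-tight tubing.
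- Measure neuronal pH with SNARF, calibrating with nigericin last and on separate tubing. Look for recovery during CO2 and an overshoot afterwards, since washout restores pH even without transport.

For the main experiment, knock down the expressed neuronal transporters, considering SLC4A7, SLC4A8 and SLC4A10. Assign two coverslips each to control and knockdown, with and without CO2, leaving four for pH. Give each one challenge. Start with three or four differentiations.

The controls that matter most are these:

- If you try 30 µM S0859, use the same layout against vehicle, with baselines before and after adding drug. S0859 without CO2 reveals direct effects on activity. It also inhibits lactate transport and acts on astrocytes.
- GABA-A block at that dose in human neurons is uncertain, so have your neighbour record responses to 30 µM isoguvacine puffs in TTX before, during and after S0859. If conductance falls, see whether a matching gabazine block reproduces the firing effect.
- GCaMP dims with acid, which can mimic silencing. Have your neighbour make cell-attached recordings through the challenge.
- Keep EIPA for the pH assay, as it can affect excitability. Sodium removal and HEPES substitution also disturb firing. S0859 is useful in that assay with gabazine present throughout.

Choose one primary outcome, such as burst rate over the first ten recovery minutes relative to baseline. Test the treatment by CO2 interaction, with coverslips as replicates and differentiation as a block.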